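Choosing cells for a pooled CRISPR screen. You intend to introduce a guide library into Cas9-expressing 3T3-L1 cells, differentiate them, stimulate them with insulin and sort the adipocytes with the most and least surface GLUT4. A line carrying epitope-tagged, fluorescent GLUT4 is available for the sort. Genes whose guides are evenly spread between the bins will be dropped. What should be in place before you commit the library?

First, test whether known regulators move your reporter as much as they move endogenous GLUT4. With siRNA, one tagged 3T3-L1 line largely misses effects seen in its parental cells, despite only about doubled GLUT4, similar fractionation and full sensitivity to acute Akt inhibition. Whether CRISPR screens or other reporters share this weakness is unknown, so run a pilot.

Give both lines non-targeting, Rab10 or Trarg1 siRNA on one plate, with and without 100 nM insulin, in three repeats. Compare surface/total ratios, using antibodies to endogenous GLUT4 in parental cells and the tags in reporter cells. Co-stain surface transferrin receptor, and fix delivery first if its responses differ between lines. Confirm the comparison with individual guides, since guides are what you will screen.

If both ratios fall equally, sort on the reporter provisionally and retest important negatives in parental cells. Otherwise, put the library into cells without the reporter, sort on live staining with the surface GLUT4 antibody LM048, and measure total GLUT4 for each hit before calling it a trafficking gene.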